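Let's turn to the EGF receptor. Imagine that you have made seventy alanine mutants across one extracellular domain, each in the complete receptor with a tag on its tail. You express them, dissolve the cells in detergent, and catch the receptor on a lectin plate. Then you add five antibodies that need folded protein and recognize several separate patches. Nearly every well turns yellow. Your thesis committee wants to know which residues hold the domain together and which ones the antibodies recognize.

Before you tell them that hardly any residue matters for folding, think about what is in the well. It holds the molecules that you managed to extract and capture. They may be a selected population, and their epitopes may be exposed differently. Look at the receptor while it is still associated with membranes, and many more mutants may appear damaged. We don't know the mechanism for certain, and we have little evidence on how often it happens. Plenty of regions may agree nicely. You find out by measuring both ways.

Begin with wild type, and dilute your antibodies and lysate into the linear range, since a saturated assay can hide losses. Set up flow cytometry on fixed, permeabilized cells too, aiming for a signal over five times background.

Now, which mutants go through the cytometer? This is the decision to remember. You include the ones that passed on the plate. You cannot discover a false reassurance by retesting failures. If seventy is too many, make sure you cover buried and conserved residues.

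Score both assays alike. Take mutant minus mock, divide by wild type minus mock, and multiply by a hundred. If the tag is below about forty percent, set that mutant aside. If expression is adequate but all five antibodies fall below fifty percent, flag it as possibly misfolded.

Then color the structure three ways, for retained in both, impaired in both, and format-dependent. Repeat the disagreements to exclude noise, and check them against surface delivery or signaling. The cytometer is fallible too, and a receptor that cannot signal may still be folded.

Finally, look for epitopes among the unflagged mutants. You want the test antibody below twenty-five percent while noncompeting antibodies stay above seventy-five. Check where each residue sits, because it could be bracing the site from behind.

And if the committee meets tomorrow? Tell them that binding survived solubilization and lectin capture, and that tolerance remains an open question.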